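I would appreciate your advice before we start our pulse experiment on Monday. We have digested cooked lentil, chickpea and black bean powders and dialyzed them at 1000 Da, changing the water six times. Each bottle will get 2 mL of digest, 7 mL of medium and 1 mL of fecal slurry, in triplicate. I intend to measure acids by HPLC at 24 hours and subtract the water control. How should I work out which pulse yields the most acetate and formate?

The most valuable change is to add a sample from every bottle immediately after inoculation. Even dialysis as thorough as yours can leave acids in a digest. The water control lacks that contribution, so your subtraction would credit it to the bacteria.

Suppose a lentil bottle finished with 5 mM formate while the control stayed at 1 mM. You would report 4 mM produced. Had that bottle begun at 8 mM, it would really have lost 3 mM.

Here is the plan I would follow.

1. Take the water control through digestion and dialysis too. Freeze some of each uninoculated digest, the medium and the slurry supernatant.
2. Sample each bottle as soon as you inoculate it. Centrifuge promptly and freeze the supernatant. Do this for all three pulses, since a chickpea baseline cannot stand in for a lentil one.
3. Withdraw small samples again at 5, 10, 16 and 24 hours. Formate can rise and fall between the first and last readings.
4. Compare each pulse with the control at time zero, one acid at a time.
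5. Check those baselines against your frozen ingredients. With your volumes, expected C(0) = 0.2 × C(digest) + 0.7 × C(medium) + 0.1 × C(slurry).
6. Calculate ΔC = C(t) − C(0) for each bottle, and then calculate the pulse's effect as mean ΔC(pulse) − mean ΔC(control).
7. Compare the pulses on that effect, giving starting concentrations and replicate uncertainty. Call it net production, because the bacteria consume acids as well as making them.

Close triplicates will not rule out carryover, because bottles filled from one digest inherit the same acids. The evidence for this problem is narrow, and your digests may prove clean. If step 4 shows differences that are negligible beside the effects you care about, your original subtraction will do.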